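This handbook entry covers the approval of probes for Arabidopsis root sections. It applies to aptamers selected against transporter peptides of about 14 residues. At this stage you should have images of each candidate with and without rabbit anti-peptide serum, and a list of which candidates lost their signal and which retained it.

1. Retain unblocked candidates for now, because even polyclonal serum can leave part of a short peptide exposed.
2. Capture serum antibodies on protein A beads, add peptide to half, and wash, so that only held peptide remains.
3. Add aptamer, wash, elute and quantify by qPCR. Greater recovery with peptide supports a second epitope, provided a blocked candidate stays near background.
4. Stain with a 50-fold molar excess of soluble target, because beads cannot establish tissue specificity. Approve provisionally if step 3 succeeds and staining falls while an unrelated aptamer's persists.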